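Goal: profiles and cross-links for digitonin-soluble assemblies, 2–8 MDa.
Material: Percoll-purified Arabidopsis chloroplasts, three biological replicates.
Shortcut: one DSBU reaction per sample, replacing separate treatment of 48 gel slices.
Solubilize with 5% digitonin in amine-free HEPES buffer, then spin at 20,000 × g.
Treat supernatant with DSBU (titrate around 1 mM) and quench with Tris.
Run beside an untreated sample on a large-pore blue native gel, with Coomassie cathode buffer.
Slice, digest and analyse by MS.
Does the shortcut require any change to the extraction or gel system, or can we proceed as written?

Digitonin does not extract all chloroplast membranes equally. It favours exposed thylakoid regions, and much of the stacked grana can be lost in the pellet. That would matter for a complete inventory, but the target is the digitonin-soluble population. Since DSBU is added after the spin, it cannot change which material is extracted.

Is the supernatant as suitable a reaction medium as a gel slice? HEPES and digitonin have no primary amines to compete for the reagent, and Tris arrives only at the quench. Abundant stromal proteins such as Rubisco will consume some DSBU, and complexes differ in accessible lysines, so link yields will be uneven. The titration addresses overall demand, while uneven reactivity would also affect treatment of individual slices.

Will treated and untreated complexes behave alike on the gel? DSBU removes positive charges from lysines and may alter dye binding somewhat. However, Coomassie in the cathode buffer also binds hydrophobic surfaces and supplies the negative charge needed for migration, and neutralising lysines does not oppose that movement. The added mass is small beside several megadaltons, and a large-pore gel suits this range. Modest shifts would be visible against the untreated lane.

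Could reacting the whole mixture join assemblies that were separate? That is a real risk at excessive protein or reagent concentrations, although links within an existing particle are generally favoured over links formed during chance collisions. Appreciable joining should show up as dose-dependent smearing, new heavy species or material retained in the well. Cross-linking may also preserve fragile assemblies that Coomassie would otherwise separate, so the profiles need not be identical. The planned titration and untreated comparison already provide the means to choose a mild dose, and three biological replicates will show whether the profiles recur.

Finally, separation still precedes digestion, so each linked peptide remains assigned to a slice and its size range. Nothing about moving the reaction earlier calls for a different detergent, buffer or gel system. Proceed as written.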